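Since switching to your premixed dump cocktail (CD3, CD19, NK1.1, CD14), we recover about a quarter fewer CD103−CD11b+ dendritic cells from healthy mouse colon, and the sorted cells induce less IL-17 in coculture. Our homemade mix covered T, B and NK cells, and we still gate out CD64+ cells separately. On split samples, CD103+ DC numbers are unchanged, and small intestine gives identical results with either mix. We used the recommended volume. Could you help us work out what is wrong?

The likeliest cause is the anti-CD14 in our cocktail, which your homemade mix lacked. In healthy mouse colon, the CD64-negative CD103−CD11b+ gate contains two CD14+ populations, CD26+ DCs that are good at inducing IL-17 and CD26-negative macrophages that do so poorly. Our cocktail dumps both, which would lower your count, and losing those DCs would explain the weaker IL-17. Both populations are essentially absent from small intestine, and CD103+ DCs lack CD14, which fits your unchanged results.

To check, split one colon prep three ways and stain with your homemade mix, our cocktail, and your mix plus anti-CD14 in a separate colour. Include Fc block and a CD14 fluorescence-minus-one control. If about a quarter of your usual CD64-negative CD103−CD11b+ gate is CD14+, and excluding those cells reproduces the cocktail result, you have the explanation.

Add CD26 to that third tube and plot it against CD14, using CD103+ DCs as the CD14−CD26+ reference and CD64+ macrophages as the CD14+CD26− reference. F4/80 won't help, because the macrophages in your DC gate lack it too. The lineage of the CD14+ subsets isn't fully settled, so to link them to the IL-17 result, sort the CD14−CD26+, CD14+CD26+ and CD14+CD26− fractions and coculture equal numbers alongside the whole population, pooling colons if necessary.

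If CD14 doesn't account for the loss, the next possibility is that background staining or autofluorescence in the dump channel is pushing colonic cells over the gate. Titrate the cocktail on colon cells and reset the gate against a sample without it. Dilution isn't a reliable fix for true CD14 staining, though, as it also weakens the other three markers.

We recommend returning to your homemade mix, or any CD3, CD19 and NK1.1 combination, with your separate CD64 gate. Keep CD14 and CD26 in their own colours and collect both CD26+ populations as DCs. Your earlier counts probably included the CD64-negative macrophages, so also record the whole parent gate for comparison with earlier work. Avoid pooling colon data obtained with the two mixes, since they select different populations.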